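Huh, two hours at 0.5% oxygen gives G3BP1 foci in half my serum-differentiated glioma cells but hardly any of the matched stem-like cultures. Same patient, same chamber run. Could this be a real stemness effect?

It could be, but I'd first suspect the media. Sodium pyruvate can prevent hypoxic granules in glioma cells, and Neurobasal and DMEM/F12 contain it, while your serum medium may not. Glucose and the antioxidants in B27 can also shift the stress threshold.

1. Repeat with both cultures as equally dense monolayers on laminin, rinsed and moved into serum-free, pyruvate-free, high-glucose DMEM with glutamine an hour beforehand. Restore 1 mM pyruvate in parallel wells to separate its effect from supplement withdrawal. Match medium depth and include normoxic controls.
2. Fix immediately at 1, 2, 6 and 24 hours to distinguish delay from resistance, co-staining for eIF3b to confirm stress granules.
3. Include 0.5 mM arsenite for 45 minutes. If the stem-like cells respond, their assembly machinery works, though medium effects remain possible.
4. Check phospho-eIF2α and puromycin incorporation to see whether hypoxia inhibits translation equally.

If the difference survives, try BMP4 differentiation without serum, confirm SOX2 or OLIG2 loss, and repeat in two more patient lines before calling it stemness.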